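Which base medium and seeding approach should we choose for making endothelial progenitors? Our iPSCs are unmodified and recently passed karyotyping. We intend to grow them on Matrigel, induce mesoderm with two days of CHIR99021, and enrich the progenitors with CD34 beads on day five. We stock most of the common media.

Chromosomal drift is a common worry, but your recent karyotype answers it.

Choosing a base takes some thought, because a medium can suit one route to a cell type and hinder another. When doxycycline-induced ETV2 alone converts pluripotent cells, Advanced DMEM/F12 gives poor purity, probably in part through its insulin, and dense cultures in plain DMEM/F12 do far better. That problem belongs to direct conversion by a transgene. Your cells carry none, and will pass through mesoderm under a small molecule, the very route for which the richer recipe is customary.

So use Advanced DMEM/F12 with GlutaMAX and ascorbate. Seed at the relatively sparse density usual for mesoderm protocols, titrate CHIR99021 for your line as normal, and carry out the bead enrichment as planned.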